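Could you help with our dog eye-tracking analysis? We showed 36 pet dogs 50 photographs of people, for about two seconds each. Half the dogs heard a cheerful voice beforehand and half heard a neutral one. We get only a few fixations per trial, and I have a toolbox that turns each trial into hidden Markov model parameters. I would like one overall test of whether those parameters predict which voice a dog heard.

Plan on fitting the whole dataset at least ten times. These models usually start from random guesses, and with sparse fixations the seed alone can decide significance, even across 50 photographs. Permuting a single fit's labels leaves that uncertainty invisible.

First, record your seeds, then fit every trial under each with the same number and ordering of states.

Next, cross-validate a classifier per photograph and seed. With 36 dogs, start from one principal component, estimating it and the scaling on training dogs only.

Then generate 2,000 shuffles of voice labels among dogs, and repeat the cross-validation with that same set under every seed. Expect shuffled accuracy around 50%, and suspect leakage if it is substantially higher.

For your overall test, average accuracy across photographs and seeds, doing likewise for each shuffle. Calculate p = (1 + b)/(1 + B), where b of the B shuffled averages reach yours. Add seeds until the between-seed standard deviation divided by √(number of seeds) is small beside your margin over chance.

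This pooled test is reasonable but unvalidated, and dogs may differ from human viewers. Publish every seed's accuracies, chance level and p-value too, and describe the outcome as fragile if significance is inconsistent.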